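A measurement can be weakened by the other things in a sample, while a clean standard performs perfectly.

Consider preparing DNA for rapid Nanopore sequencing. Pipetting in more extract should help, but it also adds more elution buffer, and one kit's buffer reportedly inhibits the reaction, possibly through sodium azide. Less extract, topped up with water, can work better.

Or consider weighing plasma metabolites in a mass spectrometer. Some amino acids are detected bound to sodium, yet their signals rise when most sodium is removed, probably because the excess suppresses ionisation. Neither weak result need mean a shortage of target.

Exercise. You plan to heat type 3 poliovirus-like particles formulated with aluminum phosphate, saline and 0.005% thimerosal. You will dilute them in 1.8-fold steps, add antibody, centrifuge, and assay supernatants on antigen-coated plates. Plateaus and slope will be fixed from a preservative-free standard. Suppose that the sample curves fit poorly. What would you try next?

Solution. Start with what enters the sample wells but never the standard wells, since it may change the response itself. Thimerosal occupies the position of the buffer or the sodium. Being soluble, it escapes the spin, and it can lower the maximum signal and change the slope even without heating. Damage to the coating antigen or antibody is suspected.

The analogy has a limit. This assay measures leftover antibody, so reduced signal implies more antigen, and a forced fit could overstate potency. The remedy also differs, since you put the interfering substance into the reference.

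First compare unheated curves with and without thimerosal, leaving the fits unconstrained. A lower top or altered slope would implicate it. Then rerun the heated samples beside an identically diluted 4 °C reference with the same antigen, adjuvant, buffer and preservative. Use its plateaus and slope, require 80–120% recovery of known dilutions, and calculate 100 × reference EC50/sample EC50.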